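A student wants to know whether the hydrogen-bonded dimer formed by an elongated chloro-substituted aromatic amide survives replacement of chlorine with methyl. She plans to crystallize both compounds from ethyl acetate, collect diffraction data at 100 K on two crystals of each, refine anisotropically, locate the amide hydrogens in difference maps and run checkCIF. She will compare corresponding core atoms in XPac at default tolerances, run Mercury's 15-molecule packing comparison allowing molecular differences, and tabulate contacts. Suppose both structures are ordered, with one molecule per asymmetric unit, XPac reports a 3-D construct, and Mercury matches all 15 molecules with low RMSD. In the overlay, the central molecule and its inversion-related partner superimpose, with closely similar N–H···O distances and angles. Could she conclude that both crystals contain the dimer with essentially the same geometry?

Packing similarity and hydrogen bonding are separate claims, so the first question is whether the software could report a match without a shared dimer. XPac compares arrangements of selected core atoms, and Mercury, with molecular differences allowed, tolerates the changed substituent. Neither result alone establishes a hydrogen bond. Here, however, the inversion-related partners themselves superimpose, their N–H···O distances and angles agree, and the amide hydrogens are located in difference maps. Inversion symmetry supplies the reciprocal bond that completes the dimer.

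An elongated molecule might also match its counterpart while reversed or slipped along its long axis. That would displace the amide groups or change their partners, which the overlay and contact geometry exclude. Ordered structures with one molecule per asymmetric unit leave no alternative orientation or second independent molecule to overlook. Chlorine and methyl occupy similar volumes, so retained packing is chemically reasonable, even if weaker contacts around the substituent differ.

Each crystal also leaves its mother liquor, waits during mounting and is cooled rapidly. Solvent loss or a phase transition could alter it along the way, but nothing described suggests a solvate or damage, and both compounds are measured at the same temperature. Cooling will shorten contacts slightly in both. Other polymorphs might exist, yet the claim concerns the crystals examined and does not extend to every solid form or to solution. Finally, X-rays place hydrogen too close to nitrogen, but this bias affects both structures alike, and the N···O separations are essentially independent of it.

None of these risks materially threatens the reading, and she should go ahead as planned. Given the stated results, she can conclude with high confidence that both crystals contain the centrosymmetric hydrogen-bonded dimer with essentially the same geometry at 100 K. Would the same results support anything broader, such as identical packing throughout? That depends on how much of each crystal has been compared. With an elongated molecule, a cluster of 15 can lie entirely within one double layer, so every member could match while successive double layers stack differently. A three-dimensional construct requires only that some shared arrangement repeats in three directions, which a subset of alternate molecules can do even when those between them differ. The low RMSD describes only the molecules matched. These outputs alone would therefore not establish that the crystals are isostructural. That claim would need a construct shown to include every molecule, along with a complete overlay of a cluster reaching beyond the double layer.

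Neither limitation touches her question. The two molecules forming the dimer are both in the overlay, and their hydrogen-bond geometry comes directly from each refined structure. With one ordered molecule per asymmetric unit, every molecule belongs to an equivalent dimer, however those dimers stack farther away. A larger comparison could not overturn that observation.

She should carry out the work as planned and report that the dimer survives replacement of chlorine with methyl in these crystals, supporting this with the overlay of the pair and the tabulated N–H···O distances and angles.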